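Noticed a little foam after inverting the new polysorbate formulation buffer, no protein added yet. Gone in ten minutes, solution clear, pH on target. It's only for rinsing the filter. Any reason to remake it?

No, go ahead and use it. Polysorbate is a surfactant, so a little foam after inverting is exactly what you'd expect, even at the low concentrations used in formulations. The bubbles cleared, the solution is clear and the pH is right, so nothing suggests a bad preparation. With no protein present, there was also nothing to be damaged at the air interface.

For the rinse, pour or pump it gently and keep the inlet below the surface so you don't push air into the filter. Use your usual flush volume and discard the filtrate. Some membranes adsorb polysorbate at first, so rinsing with this buffer has the useful effect of occupying those sites before your product goes through. Drain the rinse well afterwards, or discard the first little bit of product, if dilution matters.

If you run a bubble point test on the filter, remember that polysorbate lowers surface tension and can give a reading below the water specification. Flush thoroughly with water before the test after use, or use a limit established for that buffer.

Once protein is in, mix by slow swirling or gentle stirring to keep foam down.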